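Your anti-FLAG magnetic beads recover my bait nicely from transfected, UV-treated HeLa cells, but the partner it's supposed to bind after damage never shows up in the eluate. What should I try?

Check first whether the partner is in your cleared lysate at all. After UV, many repair proteins bind chromatin tightly and get spun out with the pellet, leaving you to recover mostly the free, unengaged bait. Blot input, pellet, unbound fraction and eluate for both proteins in one experiment.

If the partner is in the pellet, lyse in 50 mM Tris pH 7.5, 150 mM NaCl, 0.5% NP-40 and 2 mM magnesium chloride with about 100 U/ml benzonase. Rotate for 45 to 60 minutes at 4°C before spinning, and leave out EDTA, which inhibits the nuclease.

If it is soluble but stays unbound, the complex is probably falling apart or losing a modification it needs. Avoid RIPA, bind for one to two hours, and use three quick washes at 100 to 150 mM salt. Add protease and phosphatase inhibitors, plus 10 mM N-ethylmaleimide if ubiquitin or SUMO may be involved, or PARP and PARG inhibitors for ADP-ribose. Boil the beads in sample buffer after any peptide elution to see what remained on them.

Next, consider timing. Try 20 J/m² UVC with the medium and lid removed, and harvest at 15 minutes, one hour and four hours. Confirm the response with phospho-CHK1. Using less plasmid can also help, because excess bait competes for the beads while only a small fraction joins the complex. Load most of the eluate beside 1% input, since recovery of a real partner can be that low.

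Should all that fail, crosslink the cells with 0.5 to 1% formaldehyde for 10 minutes, quench with 125 mM glycine and sonicate, running an empty vector control alongside. Moving FLAG to the other end or pulling down the partner instead would address tag interference. For an interaction too brief to capture, proximity ligation or TurboID is the better route.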